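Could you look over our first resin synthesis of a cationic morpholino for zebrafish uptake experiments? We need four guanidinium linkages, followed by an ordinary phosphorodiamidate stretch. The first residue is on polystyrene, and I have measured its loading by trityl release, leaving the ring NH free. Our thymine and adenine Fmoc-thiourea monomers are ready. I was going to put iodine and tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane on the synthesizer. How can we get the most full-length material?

The change that matters most is replacing TMP with N-ethylmorpholine (NEM). Your chain ends in a secondary amine, and TMP, hindered as it is, competes with that amine for the carbodiimide made from each monomer. The resulting adducts drain away and leave chains unextended. Lowering the TMP charge still leaves a competitor, whereas tertiary NEM cannot give a stable guanidine.

1. Swell the resin in dry dichloromethane alone. Acetonitrile swells polystyrene poorly, and your mixture will not dissolve the thymine monomer.
2. Add iodine, then NEM, and finally the monomer. Start with 1.2 equivalents of iodine and 10–20 of NEM relative to thiourea. Be generous with NEM, because the excess improves coupling and leaves Fmoc in place.
3. Agitate at room temperature in a manual vessel, since precipitated sulfur can block the instrument's tubing.
4. Wash, then cleave a small sample and verify extension by mass before continuing.
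5. After the fourth linkage, move the resin to the synthesizer for the phosphorodiamidate stretch.

Run a pilot before trying other nucleobases or longer guanidinium stretches.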